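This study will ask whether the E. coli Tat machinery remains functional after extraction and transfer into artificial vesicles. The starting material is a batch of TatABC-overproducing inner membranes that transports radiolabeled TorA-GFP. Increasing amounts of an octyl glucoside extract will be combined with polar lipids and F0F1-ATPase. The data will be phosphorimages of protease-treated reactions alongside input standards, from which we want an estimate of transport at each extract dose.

All test vesicles will receive purified E. coli MPIase by liposome fusion before being assayed. This glycolipid is poorly recovered even from active membranes, so an unsupplemented extract could wrongly suggest that the detergent had destroyed the translocase. The target is 5% each of MPIase and dioleoylglycerol relative to final phospholipid. Donor content is the target divided by the donor share of phospholipid, giving 5% / 0.2 = 25% each.

We will first confirm that the source strain has cdsA under native control. For each preparation, 13 mg of polar lipids will be sonicated at 20 mg/mL in 50 mM HEPES-KOH (pH 7.5) with 1 mM dithiothreitol, solubilized in 5% octyl glucoside (15 minutes, on ice), and stirred with 200 mg of Bio-Beads SM-2 (30 minutes, 4°C). Extract and 1 µM F0F1 will follow. After at least three hours of mixing at 4°C, we will remove the beads and collect the vesicles (170,000 × g, one hour). These will be combined 4:1 with donors, taken through three cycles of freezing, thawing and sonication, and extruded at 0.4 µm.

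Reactions will contain labeled precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system (45 minutes, 37°C). Proteinase K digestion (0.5 mg/mL, 20 minutes, 25°C) and trichloroacetic acid precipitation will precede electrophoresis.

The outcome will be (protected precursor + protected mature protein) / input, adjusted for loading. Uncleaved protein counts because signal processing may be absent. Cosedimentation will not count, since binding can occur without transport.

The primary comparator will be vesicles fused with dioleoylglycerol-only donors. We will require protection to collapse on omitting TatABC or F0F1, adding protonophore, digesting in detergent, or using a twin-lysine signal. Any resistant GFP core that persists in detergent will be treated as background.

We anticipate low activity, similar to that of inverted vesicles. Support for the approach is narrow and 5% is not an established optimum, so we will also vary the MPIase dose.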